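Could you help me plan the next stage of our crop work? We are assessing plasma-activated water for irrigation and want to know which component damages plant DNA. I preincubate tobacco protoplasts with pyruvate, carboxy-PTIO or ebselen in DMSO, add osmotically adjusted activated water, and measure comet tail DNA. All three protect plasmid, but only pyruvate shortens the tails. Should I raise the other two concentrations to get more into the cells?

Each tail records breaks from the activated water together with any caused by the additive or its solvent. A scavenger can therefore work chemically and still appear useless. Carboxy-PTIO by itself can bring lymphocytes to roughly 60% on visual scoring, and concentrated DMSO also injures cells. Carboxy-PTIO does not appear harmful in every system, so your protoplasts need their own test.

Hold off on higher doses. First give protoplasts each scavenger and each solvent without activated water, keeping concentration, timing, temperature and embedding identical. Include plain medium and a positive control.

Wherever damage exceeds medium by more than replicate variation, use less or incubate more briefly, then confirm that plasmid is still protected. Failing that, switch compounds.

Next, compare scavenger with vehicle at zero and several contact times, staying below saturation, in three or more independent preparations. Inspect the uncorrected curves. A high, level line points to reagent damage, while a low start and gentler climb shows protection, which you should confirm with an unrelated scavenger. Pursue uptake only if the curve overlaps vehicle from zero onward.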